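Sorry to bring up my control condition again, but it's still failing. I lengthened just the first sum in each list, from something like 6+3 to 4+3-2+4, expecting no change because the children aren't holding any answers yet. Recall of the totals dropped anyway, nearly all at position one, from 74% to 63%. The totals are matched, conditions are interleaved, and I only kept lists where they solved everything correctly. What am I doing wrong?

Probably nothing. Your control assumes that the first sum can't affect memory because nothing is stored yet, but children tend to recall a multi-step sum's own answer worse. Solving 4+3-2+4 means generating 7 and 5 on the way to 9, and those values, along with the extra operands, may compete with the total. A loss confined to position one fits that well, though the mechanism is uncertain.

Check the position-one errors you already have. If intermediate results or operands turn up more often than those same numbers do in the matched short-sum lists, you have good evidence of interference. If the extra errors are mostly omissions or unrelated numbers, the total may instead be poorly encoded after a demanding calculation. In that case, have children say each total aloud and add a one-second pause after it in both conditions. Also rerun the comparison on all lists, scored against the children's own answers, since keeping only perfect lists can select different children in each condition.

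For the next version, you could make the opening sum a warm-up whose answer is never recalled, or put the extra operations in a separate task before the list. Either adds work before storage without changing how a remembered total is produced.

Meanwhile, use positions two onwards as your control comparison, noting that you chose this afterwards, and report the first-position drop as a finding. If your main conditions reorder a fixed mix of long and short sums, compare delays only between answers sharing both position and sum length. Otherwise the easier short-sum answers get the longer delays, which can hide forgetting.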